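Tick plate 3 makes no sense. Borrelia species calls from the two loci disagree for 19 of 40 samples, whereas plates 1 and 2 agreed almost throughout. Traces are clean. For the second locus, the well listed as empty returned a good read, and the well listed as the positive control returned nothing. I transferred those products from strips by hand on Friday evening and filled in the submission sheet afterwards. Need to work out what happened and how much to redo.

I most likely reversed or misordered strips for the second locus, since the positive control seems to have landed in the empty well. More than 19 samples could be misplaced, because swaps within a species are invisible.

First I'll check whether the unexpected read matches my control strain. Then I'll compare calls with the strips reversed, swapped or shifted, and the plate rotated 180 degrees, checking any surviving tube labels. The right layout should explain both control wells and nearly all the disagreements.

If exactly one fits, I'll document the correction and confirm it by repeating six to eight samples spanning the strips and species. Otherwise, I'll repeat the second locus for all 40 from DNA. The first locus can stand unless disagreements persist, which could mean mixed infections. Next time I'll write the sheet first and mark each strip's first tube.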